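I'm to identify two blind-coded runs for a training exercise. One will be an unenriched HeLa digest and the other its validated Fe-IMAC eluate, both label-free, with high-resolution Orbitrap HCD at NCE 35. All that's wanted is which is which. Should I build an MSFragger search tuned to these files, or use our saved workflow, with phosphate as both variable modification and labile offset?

The saved workflow looks for a form that fragmentation mostly destroys, and that gives me pause. Candidates like those add little evidence and probably raise the score cutoff. At this energy, dropping intact phosphate and using offsets alone would give about 15% more matches, so I expect to miss some.

For that to mislead me, though, the answer would have to depend on a modest difference in counts. Phosphopeptides make up a tiny share of identifications in an unenriched digest and most of those in a good eluate. Losing a fraction of them can't reverse that order.

I'll use the saved hybrid workflow unchanged, filter both files to 1% FDR and calculate the phosphorylated share of matches in each. The run with the larger share is the eluate.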